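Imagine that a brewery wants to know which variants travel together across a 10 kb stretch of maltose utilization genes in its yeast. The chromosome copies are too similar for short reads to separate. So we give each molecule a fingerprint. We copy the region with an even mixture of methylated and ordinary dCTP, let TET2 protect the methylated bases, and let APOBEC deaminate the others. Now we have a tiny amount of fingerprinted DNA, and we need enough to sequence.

Which nucleotides would you put in the PCR? Most of you will say the usual four, because the methylated one has finished its job. But at this length, after this treatment, that choice can leave you with hardly any complete molecules. The thing to remember is that 5-methyl-dCTP goes in twice: first to create the fingerprint, and again to amplify it.

So split your cytosine supply into 100 micromolar dCTP and 100 micromolar 5-methyl-dCTP. Keep the other three at 200 micromolar apiece. Choose a long-range polymerase that can read uracil and use the modified nucleotide, and allow ten to fifteen minutes for extension.

Does this scramble the fingerprint? No, because methyl-C still goes in opposite G, and no further deamination follows. Why can it rescue a failed reaction? Nobody knows, although it might stabilize a duplex that has become rich in A and T.

We also have little evidence about how widely it works. For our yeast, then, set up one tube with it and one without, and look for the 10 kb band.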